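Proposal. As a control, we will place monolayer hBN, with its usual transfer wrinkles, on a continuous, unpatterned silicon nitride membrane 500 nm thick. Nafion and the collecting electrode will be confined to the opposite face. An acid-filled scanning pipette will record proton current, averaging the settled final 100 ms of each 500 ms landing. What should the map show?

Review. Charging on contact might be expected to produce false spots, but you use only the settled current.

I did pause over the wrinkles, because a raised fold in a permeable layer can let carriers detour around an obstacle. On perforated supports, monolayer hBN can show real lines of current above solid substrate, probably because water under a wrinkle conveys protons to a polymer-backed hole, sometimes one outside the scan.

That detour needs somewhere to end. Your membrane has no holes, inside the scan or beyond it, and all the Nafion is on its far side. Even a water-filled wrinkle would be separated from the collector by the full thickness of nitride. Expect the noise floor throughout, on ridges and flat areas alike. Run the control as written and pool the supported pixels, with no need to trace wrinkles.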